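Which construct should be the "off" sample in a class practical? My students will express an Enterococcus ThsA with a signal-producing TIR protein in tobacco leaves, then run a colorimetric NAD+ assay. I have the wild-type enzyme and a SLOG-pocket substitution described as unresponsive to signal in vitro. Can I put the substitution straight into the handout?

Try it in your tobacco first. A sensor domain may also hold its enzyme off, and pocket changes can make Bacillus cereus ThsA lethal in Nicotiana benthamiana without any producer. That evidence covers one enzyme in one host, so yours could go either way. Infiltrate mutant and wild type separately, each with and without producer, and compare NAD+ near 40 hours at similar protein abundance. If the mutant alone depletes more than wild type alone, it is autoactive. If it does not, and producer changes nothing, label it signal-blind. For "off", use a catalytically dead enzyme.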